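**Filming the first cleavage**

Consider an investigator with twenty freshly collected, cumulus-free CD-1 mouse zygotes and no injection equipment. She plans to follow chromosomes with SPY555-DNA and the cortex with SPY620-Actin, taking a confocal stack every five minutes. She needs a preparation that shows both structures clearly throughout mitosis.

Mouse zygotes reportedly label much more strongly without their zona pellucida, even though this coat is porous and the probes are small. Direct staining may therefore sacrifice signal. Watch the embryos in acid Tyrode's, retrieve them the moment the coat disappears, and rinse through several KSOM drops. Stain for 1.5 hours in oil-free KSOM containing SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. Establish exposure on identically treated embryos, since settings from intact ones may saturate. The evidence is one laboratory's observation, so verify it against intact siblings.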